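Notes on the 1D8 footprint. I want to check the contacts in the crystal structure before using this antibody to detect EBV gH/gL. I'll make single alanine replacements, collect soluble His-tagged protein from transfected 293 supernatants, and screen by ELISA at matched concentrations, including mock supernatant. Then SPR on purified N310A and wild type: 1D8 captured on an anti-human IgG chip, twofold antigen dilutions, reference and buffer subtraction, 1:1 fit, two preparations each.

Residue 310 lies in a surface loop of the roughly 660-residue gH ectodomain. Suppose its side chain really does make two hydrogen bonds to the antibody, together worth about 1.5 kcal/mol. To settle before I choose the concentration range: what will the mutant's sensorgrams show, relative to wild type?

The obvious reading is that N310A will still bind, but more weakly. At 25 °C, RT is about 0.59 kcal/mol, so losing 1.5 kcal/mol raises KD by exp(1.5/0.59), or roughly 13-fold. Hydrogen bonds mainly stabilise a complex once it has formed, so most of that change should appear in the off-rate, with the on-rate little altered.

What could undo this is the alanine misfolding gH/gL, which would weaken binding whether or not residue 310 touched the antibody. That would require one exposed loop side chain to hold together a substantial part of a 660-residue ectodomain. Global damage usually comes from disturbing the buried core, a disulfide or a subunit interface, and a side chain available to bond with an antibody is a poor candidate. Badly folded protein also tends to be retained in the cell, and I am collecting what gets secreted. A modest inactive fraction would lower the apparent on-rate without speeding dissociation, so it would not mimic the expected change. Misfolding is too unlikely here to alter the plan.

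For the range, I'll run wild type from about 0.1 to 10 times its KD and shift the mutant series up by four twofold steps. If wild type were 5 nM, for example, the mutant would be near 65 nM, and I would cover roughly 6 to 800 nM. At a concentration giving half occupancy with wild type, the mutant should reach only about 7% at equilibrium.

The obvious reading holds. The mutant's sensorgrams should show clear, concentration-dependent binding that fits a 1:1 model, with lower plateaus at matched subsaturating concentrations and dissociation up to about 13 times faster. With enough antigen, they will approach the same maximum response per unit of captured 1D8 as wild type.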